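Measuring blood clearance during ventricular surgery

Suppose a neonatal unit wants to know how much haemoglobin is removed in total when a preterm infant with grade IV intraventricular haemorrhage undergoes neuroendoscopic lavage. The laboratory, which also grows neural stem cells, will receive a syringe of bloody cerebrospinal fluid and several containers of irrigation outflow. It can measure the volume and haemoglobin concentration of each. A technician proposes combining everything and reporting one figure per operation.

These samples arise in sequence. The surgeon first aspirates the fluid standing in the ventricles and then irrigates, washing out further blood and clot. Each container therefore holds part of the blood removed.

The order matters when the fluid is used to grow neural stem cells. The initial aspirate gives cultures about two thirds CD133-positive at passage 3, against about a quarter for lavage, so it is cultured alone. Here, however, the quantity wanted is total haemoglobin. Leaving out the irrigation fluid would omit all the blood it carried away, and combining the fluids loses none.

The technician's plan is right. Gather every fraction, including aspirated clot, and measure the combined volume. Break up the clots, mix thoroughly, lyse a representative sample and assay it. Multiply the concentration in grams per litre by the volume in litres, correcting for any dilution made for the assay. Report the result as the grams of haemoglobin removed in that operation.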